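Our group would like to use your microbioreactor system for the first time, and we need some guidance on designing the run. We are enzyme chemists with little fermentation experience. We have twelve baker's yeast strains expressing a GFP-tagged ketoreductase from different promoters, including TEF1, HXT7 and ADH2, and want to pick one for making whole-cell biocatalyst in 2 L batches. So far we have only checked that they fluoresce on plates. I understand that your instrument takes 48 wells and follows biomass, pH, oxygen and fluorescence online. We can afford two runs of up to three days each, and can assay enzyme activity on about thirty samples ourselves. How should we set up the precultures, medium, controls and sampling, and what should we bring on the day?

Use the first run to screen all twelve strains and the second to test the best three under your intended 2 L conditions.

Streak fresh plates, then grow three colonies per strain overnight at 30 °C, keeping selection for any plasmids. That fills 36 wells, leaving twelve for the untransformed parent, medium blanks and sacrificial samples.

Start at OD 0.1 in 1 mL of defined medium with 2% glucose, required supplements and 100 mM MES at pH 6. Avoid YPD, which fluoresces. We'd run flower-shaped wells at 30 °C and about 1,200 rpm for 72 hours, because HXT7 rises as glucose runs low, peaking at about a day, and ADH2 only after it has gone. ADH2 can stay weak in this kind of batch despite being strong on ethanol alone, so shortlist from the curves at your intended harvest time, and rescreen if the 2 L batches will use rich medium or an ethanol feed.

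Spend about fourteen assays on the first run, covering each strain, the parent and one repeat at the end. Keep sixteen for the three finalists and the parent, in duplicate at two harvest times, including early TEF1 or HXT7 harvests if they qualify. Choose on whole-cell activity per litre, since GFP doesn't prove active enzyme, and the parent matters because yeast has its own ketoreductases. Supply glucose in the assay for cofactor recycling.

Bring precultures with measured ODs, backup plates, 100 mL of sterile medium, labelled tubes and a plate map. Send us the genotypes, GFP variant and GMO paperwork a week ahead.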